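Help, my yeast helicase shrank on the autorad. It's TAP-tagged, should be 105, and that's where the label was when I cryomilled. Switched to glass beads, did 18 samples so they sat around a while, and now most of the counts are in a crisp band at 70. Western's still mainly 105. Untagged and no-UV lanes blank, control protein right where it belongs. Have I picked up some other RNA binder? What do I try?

It's most likely your own helicase, clipped by proteases after lysis. Glass beads warm the sample and break vacuoles, and the wait gave the enzymes time. A minor fragment can dominate the counts if its RNA labels more efficiently, so weak label at 105 doesn't mean the full-length protein has stopped binding. A 70 kDa fragment that lost the tag but stayed with the pulldown would also be invisible on a TAP western. Your control protein may simply be tougher.

Split one crosslinked culture three ways: cryomilled, bead-beaten and processed immediately, and bead-beaten and left as long as before. If 70 grows at the expense of 105 with waiting, that's proteolysis. Take a long western exposure of the same membrane too, looking for a faint tagged band under the label, and use an antibody against the helicase if you have one.

The surest fix is to cryomill again, storing powders at minus 80 until all 18 are ready. If you need beads, do four to six samples at a time in 30 second bursts with a minute on ice between, adding fresh 1 mM PMSF and a cocktail containing pepstatin. A pep4 prb1 strain helps too.

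If 70 persists, tag the other end, which should make a fragment band vanish or change size. Purify under denaturing conditions with a His-tagged version, or get mass spec on the band, to check for a partner.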